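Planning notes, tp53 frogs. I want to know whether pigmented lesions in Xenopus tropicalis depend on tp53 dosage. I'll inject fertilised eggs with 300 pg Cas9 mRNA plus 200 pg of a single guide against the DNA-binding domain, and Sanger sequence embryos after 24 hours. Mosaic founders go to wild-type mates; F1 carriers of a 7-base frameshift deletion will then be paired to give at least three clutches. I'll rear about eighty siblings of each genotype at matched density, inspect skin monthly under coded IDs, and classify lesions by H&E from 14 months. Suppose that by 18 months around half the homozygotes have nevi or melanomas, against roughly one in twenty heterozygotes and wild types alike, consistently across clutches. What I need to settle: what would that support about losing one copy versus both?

I'll start with what an F2 frog actually inherits. Cas9 and its guide acted transiently in a grandparent's embryo, so this animal has a fixed genotype, without the founder's mosaicism. Any maternal p53 is long gone by the time adult skin forms. A homozygote's melanocytes then spend months dividing and sustaining damage without normal p53-driven arrest or death, while a heterozygote's cells retain a working copy.

Could an inherited off-target mutation cause the lesions instead? An unlinked one would segregate independently of tp53 and appear about equally in all three sibling groups, so it could not give 50% against 5%. It would need to be closely linked to the deletion, act recessively and itself cause pigmented lesions. One outcross does not exclude that, but it is a considerable coincidence beside a frameshift in a known tumour suppressor. An independent allele would close that small gap.

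I also wonder whether heterozygotes simply need longer. Their cells may have to lose the remaining allele first, and eighteen months is early in this frog's life. With roughly four affected animals out of eighty in each low-incidence group, a twofold or even threefold increase could be missed. That limits what I can say about one copy, but it cannot explain away forty affected homozygotes. Early deaths from other tumours would, if anything, tend to hide lesions in that group.

I would take the result as good support that losing both copies strongly predisposes to pigmented lesions, by roughly tenfold, while losing one has no detectable effect by eighteen months. The phenotype behaves recessively over that period, with no sign of a graded dosage response. I would leave open a small or later heterozygous effect, and report nevi and melanomas separately, since the combined count does not by itself establish malignant progression. The low wild-type incidence also shows that inherited tp53 loss is not required for lesions to arise.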